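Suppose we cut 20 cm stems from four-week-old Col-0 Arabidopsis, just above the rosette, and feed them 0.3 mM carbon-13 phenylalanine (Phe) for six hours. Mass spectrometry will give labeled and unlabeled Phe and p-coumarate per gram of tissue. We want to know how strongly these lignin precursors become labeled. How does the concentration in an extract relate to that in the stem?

An extract gives a mass-weighted mean. Let f be the fraction of stem mass in the bottom 2 cm, B the labeled concentration there, and U the concentration above it. Then:

Whole-stem concentration = fB + (1 − f)U.

Under these conditions, free labeled Phe and p-coumarate are about twenty to thirty times more concentrated at the base. Taking U = B/25 and, for illustration, f = 0.1 gives:

Whole-stem concentration = 0.1B + 0.9B/25 ≈ 0.14B.

That is about a seventh of the basal value and over three times the upper one, so it describes neither region. Unlabeled pools are similar throughout, which means that dividing by them cannot undo the mixing.

Nothing in this calculation depends on whether the base captures label from the xylem or loads it straight from the medium, a question that remains open.

To recover B, we must make f equal to one. We therefore cut off the bottom 2 cm, rinse it three times, and extract it in pools of ten segments, reporting the results as those of the fed cut end.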